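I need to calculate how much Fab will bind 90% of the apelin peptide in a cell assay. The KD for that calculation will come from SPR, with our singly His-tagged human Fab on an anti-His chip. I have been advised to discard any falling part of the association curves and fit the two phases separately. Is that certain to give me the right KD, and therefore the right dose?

No. It gives reproducible values, but some bias may remain and carry into your dose. It is still the approach to use. On these chips, some Fab-peptide pairs turn downward during association at high concentrations, even after double referencing, and a global 1:1 fit cannot describe that.

Cut each association before any fall and fit y = Beq × (1 − exp(−kobs × t)), where Beq is the plateau. Take kon from the slope of kobs against concentration, and fit dissociation alone for koff. With KD = koff/kon, set total Fab to 9 × KD plus 0.9 times the total apelin concentration.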